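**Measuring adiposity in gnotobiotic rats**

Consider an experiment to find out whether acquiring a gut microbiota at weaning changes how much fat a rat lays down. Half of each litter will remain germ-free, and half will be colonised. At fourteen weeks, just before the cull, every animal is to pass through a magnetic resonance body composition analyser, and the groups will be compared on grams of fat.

The customary analysis takes scanned fat at face value, but an enlarged caecum may make that unsafe. In young adult, chow-fed, germ-free male C57BL/6J mice, EchoMRI fat readings fall erratically, by up to half, after death and caecum removal. Caecal contents probably register as fat, although death and dissection may contribute. Germ-free rats also have large caeca, so their scans need checking.

Build the experiment around dissected fat, which excludes gut contents. After scanning, one worker kills and weighs each rat, then removes and weighs the full caecum. A second, who knows neither group nor caecal size, cuts out the interscapular brown, inguinal white and visceral white depots along fixed anatomical boundaries and weighs them.

Compare each depot in grams. Where the groups differ in size, fit depot mass = intercept + group effect + slope × caecum-free body mass.

To check the analyser, plot its fat readings against summed depot mass for each group. Higher or more scattered germ-free readings at equal depot mass suggest caecal interference.

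Make depot weights the primary outcome and, since they cover only part of body fat, report them as an index of adiposity.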